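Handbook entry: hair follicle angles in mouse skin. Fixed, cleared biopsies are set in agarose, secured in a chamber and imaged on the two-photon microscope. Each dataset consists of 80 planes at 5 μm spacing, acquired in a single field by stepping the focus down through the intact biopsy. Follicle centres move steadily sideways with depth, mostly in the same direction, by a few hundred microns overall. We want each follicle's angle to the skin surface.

The natural first move is to fit a line through each follicle's centres, and here that is correct. A shared lean needs more care in serial block-face imaging, where repeated cutting and independent stitching can introduce offsets that accumulate into a false tilt. Such volumes need an independent reference, such as embedded spherical beads. This stack comes from focusing through an intact biopsy in one field, so neither source is present.

1. Confirm the voxel dimensions, including any axial correction for refractive index, because angles depend on the ratio of lateral to axial distance.
2. Mark the follicle's centre in each plane along its straight portion, since using many points limits the effect of one misplaced mark.
3. Fit a line to those points to obtain a unit direction vector u.
4. Fit a plane to the nearby skin surface and take its unit normal n, because biopsies rarely sit level.
5. Report arcsin(|u·n|) as the angle to the surface. Summarise by animal, since follicles from one mouse are not independent replicates.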